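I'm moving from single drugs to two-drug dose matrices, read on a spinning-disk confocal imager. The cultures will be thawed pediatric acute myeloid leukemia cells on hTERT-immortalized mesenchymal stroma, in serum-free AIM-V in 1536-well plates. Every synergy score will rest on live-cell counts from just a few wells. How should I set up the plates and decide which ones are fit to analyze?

Whatever the imager, leukemia cells added in fresh medium can lift the stroma while stroma-only wells look perfect. I must therefore inspect the cocultures for holes and clumps, before dosing and at readout, and distrust counts from strongly detached ones.

For samples that lift it, I'll condition AIM-V for three days on separate, PBS-rinsed stroma at 70% confluence, centrifuge it, and suspend freshly thawed cells in it. Adding 5,000 cells in 2 µL to 4 µL gives one third conditioned medium. Detachment becomes much rarer, though occasional strong cases remain, so I'll score only matrices that hold.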